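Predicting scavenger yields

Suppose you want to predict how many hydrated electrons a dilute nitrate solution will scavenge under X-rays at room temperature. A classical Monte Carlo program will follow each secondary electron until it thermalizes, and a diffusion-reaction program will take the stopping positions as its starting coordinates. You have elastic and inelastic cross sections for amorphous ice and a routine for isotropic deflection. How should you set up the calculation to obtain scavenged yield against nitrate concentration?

The elastic cross sections describe ice, while the sample is liquid. With isotropic deflection, they leave slow electrons, especially below 20 eV, farther from their origin than radiolysis kinetics imply. Electrons placed too far from their partners recombine too little, so the error passes into the yield. A constant multiplier does not cure this. Matching radiolysis takes about twentyfold scaling, and low and high energies still fit poorly.

Begin instead with liquid-derived elastic mean free paths and their matching angular distributions, which fit better across the range. Convert each path λ using σ = 1/(nλ), with n = 33.4 molecules per nm³. If angular data are unavailable, use the liquid momentum-transfer cross section with isotropic deflection, which gives a smaller but substantial improvement. Keep the ice inelastic data. Below the tables, a workable choice lets elastic values rise toward zero energy and vibrational values peak near 1 eV, a position fitted to photoinjection.

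Next, add optional transient anion capture, which shortens distances at 5–15 eV. Its occurrence in the liquid is an assumption. A setting fitted to radiolysis divides the gas-phase dissociative attachment cross section by 7 and adds autodetachment with an assumed ejection length of 1.0 nm (standard deviation 0.2 nm).

Results differ between labs, so test your program by swapping only the elastic data, with capture on and off. Below 2.5 eV, compare with photoinjection distances. At 8.0–14.1 eV, compare root-mean-square electron–partner separation, including locally ejected electrons, with the model-derived radiolysis radius of 6.9–8.3 nm, expecting partial agreement. Above several hundred eV, use continuous-slowing-down ranges as an approximation. Matching a benchmark used in tuning is not validation, and tuned inputs favour the dataset they were tuned around.

If both datasets miss, examine energy loss, capture and your definition of distance. If ice fits all three regimes, keep it and report the sensitivity of the yields. If ice overshoots and the liquid data improve the fit, calculate the nitrate yields from the liquid-data positions.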